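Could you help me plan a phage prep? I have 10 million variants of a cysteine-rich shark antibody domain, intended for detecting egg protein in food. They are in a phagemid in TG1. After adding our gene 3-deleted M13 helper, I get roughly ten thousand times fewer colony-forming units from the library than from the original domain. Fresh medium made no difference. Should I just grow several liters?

Change the producer cells first. Superinfecting F-positive libraries can collapse yields, possibly because harmful variants spread through pili, and larger cultures would leave that route open.

Transform F-negative DH5alpha with helper DNA and make it electrocompetent. Purify your library plasmids from helper-free TG1 and electroporate them in, aiming for 30 million transformants. After recovery, grow overnight at 32°C, selecting for both plasmids. Package this way every round, keeping TG1 for cloning, titering and recovering binders.

The evidence is limited and the mechanism unproven, so compare the new titer with your current one.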